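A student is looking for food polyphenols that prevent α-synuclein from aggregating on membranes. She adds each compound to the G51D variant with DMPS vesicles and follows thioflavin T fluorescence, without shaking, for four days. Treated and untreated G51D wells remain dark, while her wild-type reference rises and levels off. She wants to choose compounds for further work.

1. What do the dark wells establish?

They cannot establish protection. Untreated G51D can stay flat for roughly 200 h, then become about 50 times brighter than wild type.

2. How should she redesign the screen?

She should record at least 400 h, allow 600 h, and keep wild type below 1% of detector range. Additives may shift these single-laboratory timings, so she needs a long pilot.

3. What should accompany fluorescence?

Structure can change while fluorescence stands still. She needs a starting circular dichroism spectrum, then spectra and electron microscopy at 200, 400 and 600 h.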